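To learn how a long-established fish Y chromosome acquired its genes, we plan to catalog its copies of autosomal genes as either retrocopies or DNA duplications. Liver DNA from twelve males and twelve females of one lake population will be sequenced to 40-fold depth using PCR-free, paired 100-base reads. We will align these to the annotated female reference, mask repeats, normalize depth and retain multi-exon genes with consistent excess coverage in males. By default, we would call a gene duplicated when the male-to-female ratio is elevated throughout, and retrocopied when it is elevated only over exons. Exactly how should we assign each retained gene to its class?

Your coverage ratio measures how many Y-derived reads reach the autosomal parent gene, so it depends on what each step lets through. PCR-free libraries limit GC bias between exons and introns, and any remainder should largely cancel between sexes. Residual liver RNA will not ligate appreciably into a DNA library, and twelve fish of each sex make autosomal copy number polymorphism an unlikely source of consistent male excess. Repeat masking removes some intronic sequence, which is harmless if those positions are treated as missing.

Alignment to the female reference is more troublesome, because it also filters by similarity. On a long-established Y, the introns of a DNA duplicate can accumulate enough substitutions, indels and transposon insertions that 100-base reads no longer map to the parent, while exons under purifying selection still do. That duplicate would show excess only over exons, just like a retrocopy. Your default would therefore tend to misclassify old, functional duplicates, and neither depth nor replication would reveal it.

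The two origins do differ in what adjoins each exon. For every retained gene, collect the exon-mapping reads, including clipped reads and unmapped mates, and assemble the Y copy locally, using variants present in males and absent from females to separate it from the parent. Extend through the unmasked reads, then compare the contigs with the parent's spliced transcript.

Call a retrocopy when male-specific sequence joins exons precisely at the parental splice junctions, preferably at two or more. A poly(A) remnant or target-site duplication adds support, though both decay with age. Call a DNA duplication when the Y exons continue into intervening sequence at the parental intron positions, however diverged that sequence is, or when male excess extends across unique intronic sequence. Leave genes with neither kind of evidence unresolved, since exon-only excess is too likely to reflect intron divergence to justify a retrocopy call by itself.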